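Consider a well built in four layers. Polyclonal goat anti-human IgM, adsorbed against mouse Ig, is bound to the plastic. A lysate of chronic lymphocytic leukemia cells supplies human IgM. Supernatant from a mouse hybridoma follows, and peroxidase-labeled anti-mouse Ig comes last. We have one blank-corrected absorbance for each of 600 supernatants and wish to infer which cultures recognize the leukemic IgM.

Start from what retains mouse antibody. Below saturation, the absorbance is roughly

A = aG + b(M + X).

Here G and M are mouse IgG and IgM bound to captured material, X is mouse IgM held by the coat itself, and a and b are detection efficiencies. X can survive adsorption, probably because IgG-rich adsorbents leave antibodies against shared μ epitopes behind. Medium contains no mouse IgM, so blank subtraction leaves X intact. A can thus be large when G and M are both zero.

We therefore need a detector with b = 0, such as protein G-HRP. It would add a new term by binding intact goat IgG, so the coat must become F(ab')2. This leaves

A′ = a′G.

Measure both A and A′, and select double positives that require lysate. Because a′ can be small, isotype wells positive only in A. Because G includes antibodies to co-captured proteins, confirm on purified IgM. To measure M, eliminate X by coating antigen directly.

This model rests mainly on immunochemical reasoning. Estimate X for your lot using irrelevant mouse IgM without lysate.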